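# Measuring taxadiene after boosting precursor supply in Nicotiana benthamiana

## HMGR raises a lookalike peak

In agroinfiltrated N. benthamiana leaves, overexpressing yew HMG-CoA reductase (HMGR) raises a host compound that nearly coelutes with taxadiene on HP-5ms and shares m/z 272, 257, 122 and 107. It appears even without taxadiene synthase, and its structure is unknown. Truncated HMGR (tHMGR) gives about ten times more of it than full-length HMGR.

Neither form detectably raises taxadiene from the plastid-targeted synthase, though the overlap could hide a small change. Integrating the merged peak or the shared ions therefore overestimates yield and can suggest a gain where there is none. Replicates, internal standards and empty-vector controls cannot expose this, because the booster itself raises the interfering compound.

## Controls and GC-MS settings

Include synthase alone, booster alone and both together, delivered the same way. If you use a stable synthase line, the booster-only control needs wild-type plants.

A workable method is to harvest five days after infiltration, extract with hexane and use nonadecane as the internal standard. Inject 1 μl splitless onto HP-5ms (30 m × 250 μm × 0.25 μm) with helium at 1.0 ml/min. Hold at 80 °C for 2 minutes, ramp at 10 °C/min to 200 °C and hold for 10 minutes.

Acquire full scans over m/z 30–300 and look for the host compound's extra ions at **218, 203, 175 and 147**. Taxadiene elutes near 18.8 minutes, and the host compound about 0.1 minute earlier. They separate slightly when the host compound is abundant, but look almost like one peak at low levels.

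## Checking the taxadiene peak

Compare full scans of all three extracts. If the booster-only extract lacks the lookalike and the combined treatment's peak matches taxadiene throughout, quantify as usual. Otherwise, resolve the peaks before integrating. If you cannot run this check or separate them, report the effect on taxadiene as undetermined.

To separate them, first try changing the oven program or column, using mixed synthase-only and booster-only extracts as the test sample.

## Other hosts and boosters

The interference occurs with both transient and stable synthase expression. Without added HMGR, the compound is not evident in stable synthase lines, and transient synthase alone gives a matching taxadiene spectrum, so ordinary integration is appropriate in both. What happens in other hosts, on other columns or with a cytosolic synthase is not established, so keep the booster-only control there.

To raise yield from the plastid-targeted synthase, co-express 1-deoxy-D-xylulose-5-phosphate synthase (DXS) and geranylgeranyl diphosphate synthase instead of HMGR, and expect a severalfold gain.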